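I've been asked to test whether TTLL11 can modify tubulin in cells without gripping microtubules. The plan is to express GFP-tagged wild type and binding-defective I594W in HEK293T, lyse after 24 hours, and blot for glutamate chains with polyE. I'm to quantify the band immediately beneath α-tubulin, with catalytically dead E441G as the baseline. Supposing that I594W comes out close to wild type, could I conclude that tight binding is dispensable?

The claim would concern one particular protein, yet my only evidence of its identity would be where it stopped. In a mixture, several things can stop in much the same place, and the anticipated one gets the credit. I remember this from plasmid gels, where an opened circle can settle on a linear plasmid's band and go unnoticed until each is given its own probe.

My unnoticed passenger would be the unidentified TTLL11 substrate running between α- and β-tubulin. It keeps its chains when binding is mutated, while tubulin largely loses them. A near-normal value is just what I'd get by measuring that band, and I'd be declaring binding dispensable from the wrong protein. E441G wouldn't warn me, because this signal also needs active enzyme.

I can conclude nothing about tubulin until β has its own probe. I'll separate the subunits on a 10%, 74:1 acrylamide:bis gel at pH 9 with tubulin-separating SDS, mark α and β in a second channel, and box the middle band apart. I'll compare β polyE over total tubulin at matched GFP levels, expecting I594W to fall. If it still matches wild type, I'll recheck the assignment and test purified enzyme on microtubules.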